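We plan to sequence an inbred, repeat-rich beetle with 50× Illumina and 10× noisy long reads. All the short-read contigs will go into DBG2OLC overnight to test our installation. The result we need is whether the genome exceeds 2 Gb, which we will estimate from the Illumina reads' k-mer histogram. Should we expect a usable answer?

Best answer: Your assembly run relies on unsorted markers to match noisy reads, and markers that belong to several places can create false links. In DBG2OLC, collapsed repeats probably do this. That is why, when the assembly matters, one plots contig depth against length and removes very short contigs and those outside the single-copy band. The draft can grow longer and more contiguous even after most contigs are gone.

Your overnight draft may well suffer. But to distort a size estimate, the damage would have to lie upstream of it, and your histogram is counted straight from the reads. No choice of contigs can change it.

So yes, expect a usable estimate. Run the installation test as planned, and get the genome size as usual, dividing the total count of non-error k-mers by the single-copy peak depth.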